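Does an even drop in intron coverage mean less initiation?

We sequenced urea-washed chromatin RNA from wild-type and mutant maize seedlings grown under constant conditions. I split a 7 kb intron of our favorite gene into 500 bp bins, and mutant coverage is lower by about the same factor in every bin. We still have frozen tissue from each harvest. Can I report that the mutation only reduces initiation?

Best answer: Not yet. Faster splicing would make a purely nascent mutant/control ratio fall toward the 3' end, but washed chromatin may retain excised lariats. If these decay slowly from their 5' ends, their 3'-weighted signal can erase that slope. Cancellation is unlikely in typical long mammalian introns, but that does not settle maize.

Sequence rRNA-depleted total RNA from your frozen tissue and use the same bins. Before taking ratios, inspect the wild-type total profile, calibrated for coverage bias. A 5'-to-3' decline means lariat degradation outpaces elongation, so a total RNA ratio rising toward the 3' end points to slower splicing. If the control profile rises, a rising ratio suggests faster splicing, provided lariat degradation is unchanged.

Then fit both ratio profiles using:

S(x) = F × [(L − x)/v + 1/ks + f × x/kd]

Here x is position, L intron length, F initiation rate, v elongation speed, ks processing rate and kd lariat degradation speed. Set the retained fraction f to 1 for total RNA, and fit one chromatin value across genotypes. Constrain v by polymerase profiling.

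Evidence for retention is indirect, so check whether f = 0 explains your chromatin data equally well.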